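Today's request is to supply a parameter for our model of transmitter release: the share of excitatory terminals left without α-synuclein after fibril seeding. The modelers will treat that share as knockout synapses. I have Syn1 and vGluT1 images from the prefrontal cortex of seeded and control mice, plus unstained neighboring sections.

A Syn1-negative terminal might still contain protein, because aggregation may conceal residues 91–99. Counting those terminals could fill the model with false knockouts. I will stain neighboring series from each mouse with Syn1 and a C-terminal antibody, segmenting on vGluT1 alone. Using animal averages, I will compare positive fractions and intensity loss, 100 × (1 − seeded / control), for each antibody. If both dim but C-terminal staining persists in most terminals, the model needs partial depletion, and I will hand over both intensity estimates.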